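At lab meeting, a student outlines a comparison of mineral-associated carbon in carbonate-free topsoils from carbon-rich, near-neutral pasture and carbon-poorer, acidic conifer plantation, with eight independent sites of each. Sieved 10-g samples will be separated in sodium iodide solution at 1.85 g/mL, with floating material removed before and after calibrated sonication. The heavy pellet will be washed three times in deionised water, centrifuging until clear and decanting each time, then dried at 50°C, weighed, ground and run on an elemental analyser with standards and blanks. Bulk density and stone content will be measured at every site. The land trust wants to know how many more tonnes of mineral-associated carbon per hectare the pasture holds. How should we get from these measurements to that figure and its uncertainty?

The usual calculation treats the carbon in the washed pellet as all the mineral-associated carbon, which requires that it stay on the minerals during separation, or at least that both soils lose similar amounts.

Carbonate cannot inflate your readings, since these soils have none. Three washes should remove most of the salt, and any remainder largely cancels when you multiply pellet mass by carbon concentration. Centrifuging until clear should retain most of the clay. Clear liquid can still carry dissolved carbon, however, and that is harder to dismiss.

Concentrated sodium iodide displaces exchangeable calcium, and deionised water then drops the ionic strength, which favours release of organic matter from sodium-saturated surfaces. From general soil chemistry, I would expect your near-neutral pasture to rely more on calcium bridging, and the acidic plantation more on iron and aluminium bonds that sodium disturbs less. The pasture could therefore lose more carbon down the sink, shrinking the very difference you want. I think this is a substantial risk, though I cannot predict its size. Analyser standards would not reveal it, and neither would good mass recovery or agreement among sites.

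So keep the spent iodide and washes, and close a carbon balance for each site against bulk soil, both floating fractions and the pellet. Measure dissolved organic carbon in the liquids against reagent blanks. Some may come from plant debris, so use pellet carbon as the lower estimate and pellet plus dissolved carbon as the upper one.

For each site, multiply pellet carbon concentration by pellet mass and divide by the original dry sample mass. That value in mg/g, multiplied by fine-earth bulk density in g/cm³, depth in centimetres, the stone-free volume fraction and 0.1, gives tonnes per hectare. Compare at equal fine-earth mass, since compacted pasture can hold more soil within the same depth.

Give the trust the difference between the two means with a Welch 95% interval, using eight sites per group, and show beside it how far including the dissolved carbon moves that figure.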